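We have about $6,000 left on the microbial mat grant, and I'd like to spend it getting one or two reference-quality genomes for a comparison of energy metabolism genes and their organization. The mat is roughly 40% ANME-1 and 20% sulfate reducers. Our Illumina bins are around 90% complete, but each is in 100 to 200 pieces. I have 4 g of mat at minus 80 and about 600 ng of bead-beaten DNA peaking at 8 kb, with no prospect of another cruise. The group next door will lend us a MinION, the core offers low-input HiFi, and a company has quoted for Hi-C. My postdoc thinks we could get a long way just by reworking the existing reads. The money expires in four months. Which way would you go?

I'd spend it on low-input HiFi. Your bins are probably broken by repeats and strain variation, which long, accurate reads handle best, and gene organization needs that continuity.

1. This week, ask the core about input, turnaround and billing deadlines. Reserve the 600 ng as your fallback, since even 5 to 8 kb reads span many repeats.
2. Chip off 0.25 to 0.5 g of mat without thawing the rest. Try a gentle extraction, such as brief grinding in liquid nitrogen followed by proteinase K and SDS, with CTAB cleanup for polysaccharides. Keep at least 2 g untouched.
3. Check size and purity, aiming for fragments above 15 to 20 kb. Compare ANME-1 mcrA per nanogram with the old extract by qPCR, because gentle lysis can miss your target. If two attempts fail, use the existing DNA with the shortest fragments removed.
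4. Submit by week five, choosing a PCR-free library if yield allows. Aim for 10 to 15 Gb. If your percentages reflect DNA share, that gives hundreds-fold coverage or more, with room for several sulfate reducer species. Try to keep a third of the money for a second run.
5. Assemble with both metaMDBG and hifiasm-meta. Also try subsampling to 50 to 100x target coverage, which can improve contiguity. Confirm that reads span the operons and any duplicated genes you plan to compare.

The MinION becomes the better choice if the core can't deliver within about two months, or if you recover a microgram or so of long, clean DNA and need to bridge remaining repeats. Use R10.4.1 flow cells and super-accuracy basecalling. I'd skip Hi-C, which mainly helps assign contigs to genomes and won't fill your gaps.

Give your postdoc two weeks in parallel for subsampled and bin-specific reassembly. It may reduce the contig count, but it can't resolve repeats longer than the inserts, so don't hold up the submission for it.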